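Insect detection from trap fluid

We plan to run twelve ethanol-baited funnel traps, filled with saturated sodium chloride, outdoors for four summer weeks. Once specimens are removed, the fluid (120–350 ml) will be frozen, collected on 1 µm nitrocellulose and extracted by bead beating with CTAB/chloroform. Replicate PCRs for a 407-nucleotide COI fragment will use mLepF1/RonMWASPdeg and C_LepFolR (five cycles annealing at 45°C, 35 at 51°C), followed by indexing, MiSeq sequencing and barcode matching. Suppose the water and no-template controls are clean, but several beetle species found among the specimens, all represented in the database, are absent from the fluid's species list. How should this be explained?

I am comparing two different things: the specimen list records bodies, while the fluid list records DNA that was released, retained and amplified. Those losses do not cancel across species. A hard, intact beetle may shed far less than a soft or damaged insect, and dissolved DNA can pass through a 1 µm filter. Primer mismatches then compound the imbalance over 40 cycles. Clean blanks say nothing about these losses.

Could bacteria and fungi have swamped the insects? Low-temperature annealing permits some off-target amplification, but microbes would have to take most of the reads. Saturated salt strongly restricts their growth, and these primers favour animal COI, so I doubt that is the main cause unless rain substantially diluted the brine. The proportion of non-arthropod reads would show it.

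I would report these as false negatives of the fluid assay, most likely from low beetle DNA recovery combined with primer bias and competition from other insects. The specimens establish presence, and absence from the fluid list does not establish absence from a trap. To separate the causes, I would test the primers on the missed beetles' tissue DNA and run species-specific PCR on the fluid extracts.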